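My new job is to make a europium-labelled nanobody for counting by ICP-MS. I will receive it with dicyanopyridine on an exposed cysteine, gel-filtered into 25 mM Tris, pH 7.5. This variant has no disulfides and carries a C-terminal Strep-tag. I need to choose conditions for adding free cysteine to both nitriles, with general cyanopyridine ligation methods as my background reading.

Reduction of the nanobody by added thiol is the obvious fear, but it has no disulfides to lose.

I am less comfortable about taking a rate from neighbouring chemistry. When the reactants carry charges, a reaction can be far slower than its relatives, and an apparently incidental buffer ingredient can decide whether it goes.

Here I would be putting carboxylate-bearing cysteine with a protein delivered without NaCl. At millimolar levels I would probably build few complete sites, lose europium during cleanup, and undercount the nanobody.

For this particular condensation, salt and concentration both matter. A night in 10 mM cysteine gives no addition without salt and only one with it. Screening might explain that, but it is unproven. I will therefore add NaCl explicitly to 300 mM and use 0.5 M cysteine, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, all adjusted to pH 7.5. After 30 minutes at 25 °C, I want to see the conjugate gain 208 Da before any europium goes in.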